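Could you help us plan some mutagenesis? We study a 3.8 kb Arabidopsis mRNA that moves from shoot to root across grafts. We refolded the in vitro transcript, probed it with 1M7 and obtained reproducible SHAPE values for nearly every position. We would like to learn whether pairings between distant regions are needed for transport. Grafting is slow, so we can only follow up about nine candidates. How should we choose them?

Most people would choose nine unreactive helices from the SHAPE-directed model, which risks missing any that form only in a transport complex. Your data favor the main conformation of the purified RNA. Alternatives sampled under those restraints, even with slightly adjusted parameters, may omit the same contacts.

1. Predict the whole transcript's structure both with and without SHAPE. Allow unlimited pairing distance, and sample suboptimal structures each time.
2. Separate the distant helices into those found by both runs, by SHAPE alone and by thermodynamics alone.
3. Take the three most probable from each group. The best division is unknown, but every group needs places.
4. Keep thermodynamics-only choices even when a strand is highly reactive or has a nearby partner. A protein-dependent contact could look just like that in your sample.
5. Graft plants carrying each strand's mutation and the pair-restoring combination. Express transport relative to wild type, and look for a double clearly above both singles and their product.

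Absence from both predictions does not exclude a contact, particularly a pseudoknot.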